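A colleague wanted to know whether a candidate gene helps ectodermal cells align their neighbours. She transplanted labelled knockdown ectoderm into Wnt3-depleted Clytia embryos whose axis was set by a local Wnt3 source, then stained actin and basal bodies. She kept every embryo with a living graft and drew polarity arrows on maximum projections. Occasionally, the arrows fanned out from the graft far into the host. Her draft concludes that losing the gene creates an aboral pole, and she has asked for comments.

The usual approach is to accept every surviving graft and credit any reorientation to the knockdown, but the surgery alone can produce this picture. An incompletely integrated graft can act as an aboral pole, and host cells relay its influence over long distances. Projections hide the protrusion that would give it away. She should rework the experiment as follows.

First, she needs control grafts differing only in the knockdown. A few clean ones cannot exclude an intermittent artefact.

Most importantly, she must judge integration in three dimensions with the basal body channel hidden. This requires deep cortical actin stacks of uncompressed embryos. Using ungrafted epithelium as the standard for height and elongation, she should flag any graft that protrudes, forms a radial rosette, or has a smooth border ringed by elongated host and donor cells. Only flush, unflagged grafts can support her claim. The others should be analysed separately and their frequency reported per treatment, because the knockdown might impair integration.

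Next, she should record each graft's distance from the Wnt3 source, since a nearby source can mask reversal.

She can then calculate atan2(Δy, Δx) from each apical centroid to its basal body, a direction that is normally oral. Offsets below 1 µm count separately as unpolarised. Circular means and spreads should be compared inside the graft and on its oral, lateral and aboral sides, with embryos as replicates.

An artefactual pole gives radial polarity that continues smoothly across the border. Strabismus or Flamingo knockdown instead reverses aboral neighbours while sparing oral and lateral ones. Both reverse cells behind the graft, so she must read flanks, border and shape together.

Finally, she should inject morpholino and tracer into one blastomere at about the 16-cell stage and seek the effect in flat tissue. The reference patterns rest on few embryos, so a pole around flush grafts, absent from matched controls, could still be real.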